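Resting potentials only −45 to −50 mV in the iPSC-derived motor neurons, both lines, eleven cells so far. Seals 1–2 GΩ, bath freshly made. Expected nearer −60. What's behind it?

Immaturity is the likeliest cause, as −45 to −50 mV is common in iPSC-derived motor neurons during their first few weeks.

1. Check the junction potential first. With potassium gluconate, uncorrected readings are about 15 mV too positive, so you may already be at −60 mV. Check whether your reference value was corrected.
2. Look for small capacitance, high input resistance and single, broad spikes, which indicate young cells. Record again in two or three weeks, ideally with astrocytes or BrainPhys medium.
3. Compare seal and input resistance. A 2 GΩ seal can pull a 500 MΩ cell from −60 to −48 mV, so aim for 5 GΩ or more.

If cells depolarise after break-in, try fresh internal solution or perforated patch. If they're stable with overshooting spikes, carry on, holding near −65 mV for excitability comparisons.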